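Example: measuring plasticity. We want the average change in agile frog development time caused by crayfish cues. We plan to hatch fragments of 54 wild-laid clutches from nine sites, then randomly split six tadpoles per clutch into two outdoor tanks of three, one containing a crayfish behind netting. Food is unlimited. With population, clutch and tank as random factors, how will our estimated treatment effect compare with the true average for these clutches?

Every clutch contributes tadpoles to both treatments, and chance decides which siblings meet the crayfish cues. The treatment effect is therefore essentially the average of 54 differences, each between two tanks of siblings. Netting prevents predation, and equal starting densities and unlimited food keep competition low in both groups.

Because the eggs were laid in the wild, some mothers will have provisioned them better than others, which could change development time. To bias this comparison, however, better-provisioned eggs would have to end up systematically in one treatment. They do not: a mother's overall contribution is shared by both of her tanks and drops out of the difference, while variation among her eggs is randomised. Provisioning might also alter how strongly a clutch responds, but that response is part of the true average for these clutches. Maternal effects would matter if we claimed that differences between populations were genetic, which is a separate question.

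The model matches the design. The tank term recognises that three tankmates are not independent replicates, and the clutch and population terms absorb baseline differences. Any one pair of tanks will be noisy, but averaging 54 pairs reduces that noise roughly sevenfold.

Our estimate should therefore match the true average effect for these clutches apart from ordinary sampling error, with no systematic tendency to be too large or too small.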